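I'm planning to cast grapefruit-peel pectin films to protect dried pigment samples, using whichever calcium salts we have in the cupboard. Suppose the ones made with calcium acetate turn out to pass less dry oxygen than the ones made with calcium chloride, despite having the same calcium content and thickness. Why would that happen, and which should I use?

**Best answer:** Acetate and propionate do lower dry oxygen permeance relative to chloride in one citrus pectin, although labs' findings conflict and your extract needs its own test. In a pectin and carboxymethylcellulose blend, they raise the casting pH about a unit above pectin's pKa of 3.5. The cause remains open: additional ionized carboxyls may crosslink, or leftover anions may change chain packing. Make four independent films per salt at equal calcium, and compare permeance times thickness at your storage humidity. Choose acetate if its advantage exceeds the variation between repeats.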